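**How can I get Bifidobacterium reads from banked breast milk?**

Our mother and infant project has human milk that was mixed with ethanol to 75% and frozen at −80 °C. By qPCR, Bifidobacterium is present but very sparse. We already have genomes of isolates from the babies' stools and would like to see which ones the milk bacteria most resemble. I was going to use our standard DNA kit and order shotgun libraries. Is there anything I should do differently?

**Best answer**

Deplete the human DNA before lysing the bacteria. Otherwise, nearly everything you sequence is likely to be maternal. People often assume that ethanol makes bacteria too leaky for a nuclease treatment, yet HostZERO can still bring out very scarce bacteria in milk stored like yours.

That knowledge comes from just one Gram-negative species and that kit, so check for losses with your own target. Split a few samples and deplete one half of each. Do the same with unspiked milk and milk given a Bifidobacterium spike before the ethanol goes in.

For the depleted halves, proceed as follows:

1. Mix the thawed sample and measure out 4 mL to get 1 mL of original milk.
2. Spin at 16,000 × g, carefully remove every trace of supernatant, and take up the pellet in 200 µL of PBS.
3. Run HostZERO, with host removal completed before you bead beat. Use a precooled mill at 50 Hz for 3 minutes.
4. Expect little DNA. For TruSeq Nano, load a fixed 50 µL whenever the extract is under 2 ng/µL.
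5. Find target reads with Kraken2 and confirm them by BLAST.

Stay with depletion if target reads per million go up and are clearly above background. That rate also sets your budget, since expected target reads equal the rate times the millions of reads you order.

For the infant comparison, map to your candidate genomes and pick the one with the fewest SNPs per covered base. Subsample one known isolate's reads to see how few still give the right answer, remembering that a match may be a close relative.

Put blanks from both kits on the sequencer too. Pseudomonadaceae or Corynebacteriaceae that seem enriched may have come from the reagents. Also hold back undepleted milk if you care about staphylococci, Moraxellaceae, rare families or resistance genes, which can drop. Any work on free DNA needs a different preparation.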